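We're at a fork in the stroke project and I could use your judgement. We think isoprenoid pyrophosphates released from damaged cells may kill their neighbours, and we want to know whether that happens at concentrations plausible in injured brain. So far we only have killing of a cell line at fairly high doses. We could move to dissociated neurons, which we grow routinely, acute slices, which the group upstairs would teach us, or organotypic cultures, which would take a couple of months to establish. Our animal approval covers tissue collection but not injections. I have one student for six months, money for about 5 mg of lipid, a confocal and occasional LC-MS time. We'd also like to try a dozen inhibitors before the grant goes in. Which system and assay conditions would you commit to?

I'd commit to dissociated neurons. They suit dose curves and a dozen inhibitors, whereas slice perfusion would exhaust your lipid and organotypics would cost a third of your time.

- Use cortical neurons at 12 to 14 days in 96-well plates, in albumin-free HEPES saline with glucose, 1.2 mM calcium and 1 mM magnesium. Calcium is needed for FPP killing but can precipitate the lipid, so inspect your top doses. Giving FPP 10 minutes before calcium may lower the dose needed, but keep calcium present throughout here, as it is in brain.
- Test 0.1 to 100 µM in half-log steps across three independent preparations, with vehicle and lysis controls. Image PI and Hoechst over two hours, restore conditioned medium, and count again at 24 hours.
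- Repeat with sublethal oxygen-glucose deprivation, since stressed neurons may respond to lower doses, and with albumin to mimic barrier leakage.
- Screen inhibitors at a dose giving 50 to 70% death, including MK-801 to check for secondary excitotoxicity. Confirm hits by LDH release.

For FPP, 100 µL at 100 µM uses about 4 µg, so 5 mg covers roughly a thousand top-dose wells.

Spend your LC-MS time in the first month, measuring these lipids in rapidly frozen brain and medium from injured cultures, with spiked recovery controls. This is your plausibility test. If even total tissue content is orders of magnitude below what kills stressed neurons, rethink the claim before screening.

If the ranges approach each other, use the last six weeks to test your best inhibitor in acute slices upstairs, in small oxygenated baths. Save organotypics for the grant.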